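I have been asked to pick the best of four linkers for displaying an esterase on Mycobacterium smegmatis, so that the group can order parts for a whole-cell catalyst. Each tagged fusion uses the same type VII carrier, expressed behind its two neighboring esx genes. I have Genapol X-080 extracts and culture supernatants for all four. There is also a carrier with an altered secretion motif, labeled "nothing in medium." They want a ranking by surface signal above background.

Whether any linker clears background depends on what I call background. That label describes only release. A motif mutant can remain as extractable as its parent, so subtracting its band could erase real display and leave me ranking noise.

My first build will therefore be a fusion plasmid lacking both esx genes. I will leave the promoter, ribosome-binding site, fusion coding region, motif and tag alone. Losing the pair can empty the extract as well as the medium, though support is narrow and may not extend to enzyme fusions.

To find out, I will run cells, medium, extract and extracted pellet beside those of the parent, probing also for a cytosolic protein and an endogenous surface protein. I need a clear cellular fusion band, even if it is no stronger than usual, with none in extract or medium and both markers behaving normally. A lingering extract band would send me to a secretion system mutant.

Only then will I rank the linkers. Before we order, the winner gets its own matched deletion and antibody staining of intact cells.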